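A calibration treats the habits of its source material as universal, and makes other materials seem to share them.

Pure poly(lactic acid) forms disordered crystals below 100 °C, but with polyethylene glycol added it can form ordered ones there. An analyst following the pure-polymer rule divides the melting heat by too small a reference value and overstates crystallinity.

Dual-energy CT software adjusts for body size as though everything behaved like iodine. Calcium needs less adjustment, so sequential abdominal scans underestimate it. Lowering the noise leaves this bias intact.

**Worked case.**

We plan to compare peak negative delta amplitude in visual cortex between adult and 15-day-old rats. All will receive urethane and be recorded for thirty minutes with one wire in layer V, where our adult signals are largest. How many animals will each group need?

The recording site embodies one group's behaviour, as the temperature rule does, and may miss the other group's peak. The age difference would then be exaggerated, however many animals were used.

In hindlimb cortex under urethane, the largest negativity lies in layer V in adults but layer VI at days 14–16, and the reversal lies near 400 and 750–900 µm respectively. The cause is immature middle-layer currents within adult-sized layers, so scaling cannot help. Visual cortex remains a suspicion. First profile its full depth in several pups, choose their site from those profiles, and calculate group sizes from the variance there.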